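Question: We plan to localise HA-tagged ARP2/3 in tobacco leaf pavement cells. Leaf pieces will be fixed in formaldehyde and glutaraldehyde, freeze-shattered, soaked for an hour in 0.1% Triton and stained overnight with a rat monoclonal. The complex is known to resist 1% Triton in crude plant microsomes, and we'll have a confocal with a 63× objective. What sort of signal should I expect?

Best answer: Possibly much less than the cells contain, because your target must stay put through a step designed to dissolve things. Such steps also carry off weakly attached material, which then seems never to have been there. When ribosomes are split with EDTA, for instance, some of their own proteins drop off and look unrelated to either subunit.

In freeze-shattered pavement cells, ARP2/3 can wash out after aldehyde fixation despite its resistance in microsomes, presumably because aldehydes anchor it too slowly or incompletely. You could wrongly call it scarce. The evidence is qualitative and from one laboratory, so treat this as a suspicion for tobacco.

The known remedy is the crosslinker MBS. Give 20 minutes in 400 µM MBS without aldehydes, then an hour in 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde, both in PIPES–EGTA–magnesium buffer with 0.05% Triton. Your detergent soak should then be tolerated. Pilot with and without MBS at identical settings, including untagged leaves and an actin co-stain. If extraction is the trouble, actin-positive cells should show more tag with MBS.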